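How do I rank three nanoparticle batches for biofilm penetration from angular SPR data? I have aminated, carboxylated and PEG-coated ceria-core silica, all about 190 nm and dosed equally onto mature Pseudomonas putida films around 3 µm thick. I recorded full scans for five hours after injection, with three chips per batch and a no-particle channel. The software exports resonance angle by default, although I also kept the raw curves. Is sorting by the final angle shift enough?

No. At five hours you should sort by the increase in reflectivity at the dip minimum. Within the 300–400 nm that the plasmon senses, particles add refractive index while a loosening biofilm loses it. The angle can therefore sink for around eight hours with penetrating and non-penetrating batches alike. Scattering by particles near the gold can already be filling in the dip during that period.

Fit the bottom of each raw curve to get its minimum reflectivity R, keeping the original intensity scale. Compute ΔR = R(t) − R(t₀), with t₀ at injection, and subtract the no-particle channel's ΔR. The batch with the quickest, largest lasting rise ranks first, provided the difference exceeds control and chip-to-chip variation.

Leave the small waveguide feature by the total internal reflection edge out of your ranking, since it can vanish during exposure. A 24–48 hour run is more useful, as a late angle rise above baseline supports accumulation. The evidence for this method is still slim, and restructuring can mimic the signal, so confirm your winner's depth by confocal microscopy.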